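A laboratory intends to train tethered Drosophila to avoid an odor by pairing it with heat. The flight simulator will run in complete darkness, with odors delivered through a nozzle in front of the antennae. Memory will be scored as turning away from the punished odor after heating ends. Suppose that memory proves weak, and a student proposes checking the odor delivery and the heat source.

Question 1. When can the layout of a flight simulator make capable flies seem forgetful?

It can do so when they must learn the color or vertical position of bright bars on black. Color memory, for example, is close to zero at eye level and strongest about 20° above it. In such a task, one raises the bars and levels the head before doubting the animals.

Question 2. Does that concern apply to this laboratory?

It does not. These flies are in darkness and the cue is an odor, so there is no visual pattern to position or to learn. Sharing a tether and a heat punishment with the visual task does not make elevation relevant.

Question 3. What should the student do?

The student should follow the original proposal. That means verifying odor concentration, airflow, nozzle alignment and clearance between presentations, then checking that the heat is well aimed, aversive without being harmful, and timed to coincide with the odor. The student should correct any fault found and repeat the conditioning with fresh flies.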